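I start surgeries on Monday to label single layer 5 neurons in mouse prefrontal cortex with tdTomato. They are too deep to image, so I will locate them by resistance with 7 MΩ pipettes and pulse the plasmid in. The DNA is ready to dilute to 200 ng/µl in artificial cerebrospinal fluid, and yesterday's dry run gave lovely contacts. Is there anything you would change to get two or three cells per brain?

Most people reach for extracellular fluid, as you have, but it can give lovely contacts and no labelled neurons. Dilute your DNA instead in internal solution made from 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm.

Go no further than an 8–10% resistance increase. Before electroporating a silent cell, make it spike with a 2–5 ms, 10–200 nA pulse. This recommendation comes from a single laboratory, so verify expression in your first two mice after 4–7 days.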